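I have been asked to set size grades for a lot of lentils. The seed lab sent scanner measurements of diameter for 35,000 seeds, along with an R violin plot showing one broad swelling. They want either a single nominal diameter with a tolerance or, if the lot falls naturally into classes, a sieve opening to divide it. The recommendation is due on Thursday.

Everything here depends on how many peaks there are. If there are two, my nominal diameter could land in the valley between them. Their picture cannot settle that: default `vioplot` can blur together equal classes some 2.5 within-class standard deviations apart, even with this many seeds.

So before calculating tolerances, I will run `diptest::dip.test(diameter)`. I need the unrounded export, as coarse rounding distorts the test. A small p-value argues against one peak, whatever their figure shows.

Next I will compare `DataVisualizations::MDplot` with a narrow-bin histogram. A clear valley in both, backed by the test, gives me a candidate sieve opening. A top that is merely flatter than a Gaussian fitted by median and IQR/1.349 only hints at mixing.

What could I miss? I will simulate lots of 35,000, both unmixed and with classes 2 to 3 standard deviations apart, about 100 times each, and apply the same checks. If the real lot shows nothing, I will propose one grade, citing "no evidence of multimodality", my functions and the detectable separation.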